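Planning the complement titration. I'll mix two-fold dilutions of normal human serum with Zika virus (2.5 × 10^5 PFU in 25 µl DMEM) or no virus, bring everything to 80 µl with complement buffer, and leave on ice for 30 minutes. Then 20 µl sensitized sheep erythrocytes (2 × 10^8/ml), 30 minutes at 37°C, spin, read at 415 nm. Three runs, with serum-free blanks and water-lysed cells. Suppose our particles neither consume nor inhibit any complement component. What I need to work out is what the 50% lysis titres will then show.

Let's start with what we measure: absorbance at 415 nm reports haemoglobin released by complement. Zika should not lyse sheep cells itself, so with inert particles, any difference must come from what accompanies them. Here that is DMEM, a quarter of the final volume in the virus tubes.

Its phenol red absorbs at 415 nm, but we can roughly estimate 0.1 per centimetre against about 3 for complete lysis. That offset of a few percent barely moves the midpoint of a steep curve, and a serum-free blank containing the virus stock removes it.

DMEM also brings calcium, magnesium and bicarbonate. It is close to isotonic, and our complement buffer should already supply enough of both cations. Some alkaline drift could nudge the titre, but we would need to halve complement activity to move it a whole dilution, which is unlikely in this short, buffered incubation. Putting 25 µl DMEM in the no-virus tubes removes that difference. Meanwhile, complement keeps well for 30 minutes on ice.

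So we should see essentially overlapping lysis curves and the same 50% titre with and without virus, within run-to-run scatter and well inside one two-fold step.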